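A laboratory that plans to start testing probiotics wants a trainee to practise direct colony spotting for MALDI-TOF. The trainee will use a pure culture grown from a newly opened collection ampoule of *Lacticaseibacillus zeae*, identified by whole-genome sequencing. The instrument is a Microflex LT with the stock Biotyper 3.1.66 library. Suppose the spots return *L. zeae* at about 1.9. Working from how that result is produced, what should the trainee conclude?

A MALDI-TOF identification is the name on the library spectrum nearest to the one measured. The right reading follows from that in five steps.

1. The instrument records a profile of the colony's abundant proteins, and the software ranks its references by resemblance. A score of 1.9 expresses a moderate resemblance to the top entry.

2. Nothing in this ranking forces the top entry to belong to the colony's own species. On this instrument and library, some *L. rhamnosus* colonies spotted directly from probiotic supplement cultures are returned as *L. zeae* at 1.700–1.999, without *L. rhamnosus* among the leading matches. Similar protein profiles and uneven library coverage may play a part.

3. The meaning of a weak *L. zeae* call therefore depends on what could have been on the plate. For an unknown colony from a supplement that lists *L. rhamnosus*, the declared species is the probable answer. That is why such a colony goes first to an *L. rhamnosus*-specific PCR.

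4. Whatever produces that error, it requires an *L. rhamnosus* colony to have been spotted. The trainee's plate holds a single organism, and its genome has already established it as *L. zeae*. There is no *L. rhamnosus* present to be misnamed, so the argument in step 3 has no starting point.

5. What remains is the ordinary comparison made in any exercise with a reference culture, between the name expected and the name returned. The expected name is *L. zeae*, and the returned name is the same. The moderate score describes how closely these spectra fit the stored one, and it takes nothing away from the genomic identification.

The trainee should write *L. zeae* and the score in the training record, note that the result agrees with the reference identity, and move on to the next exercise.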